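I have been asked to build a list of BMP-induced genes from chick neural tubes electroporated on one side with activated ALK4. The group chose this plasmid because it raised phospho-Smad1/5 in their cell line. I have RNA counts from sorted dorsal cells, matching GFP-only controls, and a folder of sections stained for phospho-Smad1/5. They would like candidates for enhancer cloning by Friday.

Normally I would label the ALK4 samples "high BMP" and take the upregulated genes, but that label could be backwards. Dorsal neural tube already has strong BMP signaling, which resting cultured cells largely lack. Excess ALK4 might tie up the type II receptors that this signaling needs.

What I will see is the surviving endogenous signal plus ALK4's direct output. The first may shrink, and the second may be small because ALK4 prefers Smad2/3.

So the sections come first. I will compare GFP-positive cells with the untouched side at the same height, looking dorsally for loss and ventrally for gain. If dorsal staining drops, I will request ALK4 plus a shared type II receptor, alongside that partner alone. Recovery or overshoot specific to the combination would favor sequestration, although the partner might just strengthen ALK4.

A drop would put my BMP-induced candidates among the downregulated genes. Either way, Smad2/3 targets will be mixed in, so I want candidates checked against BMP receptor knockdown before anyone starts cloning.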